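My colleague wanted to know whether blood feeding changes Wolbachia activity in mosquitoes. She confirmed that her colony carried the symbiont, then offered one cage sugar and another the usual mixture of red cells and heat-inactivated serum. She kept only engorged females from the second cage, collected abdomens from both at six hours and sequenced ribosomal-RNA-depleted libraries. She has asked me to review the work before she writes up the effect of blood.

The handling is careful, but the design cannot support a general claim about blood. Heating serum is a treatment of its own, and it can remove a rise in Wolbachia transcripts that an unheated meal would produce. Full engorgement and consistent replicates would not reveal that loss.

I recommend repeating the feed with three parallel groups. She should split each donor's serum, hold half at 56°C for 30 minutes and leave the remainder unheated. Each half is mixed 1:1 with the same washed cells, and the third group receives sugar. Four pools of five abdomens per group is a starting minimum.

For each library, she should divide Wolbachia reads by host-mapped reads and multiply by one million, then estimate all three pairwise differences with confidence intervals. Unheated versus sugar answers her question. Unheated versus heated measures how much preparation matters in her colony, which needs checking because the supporting evidence is limited.

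Until then, any conclusion, especially one of no detectable change, must say "after a meal containing heat-inactivated serum."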